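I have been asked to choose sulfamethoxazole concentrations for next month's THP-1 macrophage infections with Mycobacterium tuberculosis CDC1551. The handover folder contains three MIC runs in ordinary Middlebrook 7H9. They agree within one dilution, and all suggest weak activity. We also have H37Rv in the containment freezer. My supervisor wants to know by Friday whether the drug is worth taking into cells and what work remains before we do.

Those runs are reproducible, but will they predict anything inside a cell? CDC1551 has a truncated MetH, the B12-dependent methionine synthase, so it relies on MetE. Vitamin B12 represses MetE. With neither enzyme working, folate gets stuck in its methylated form and sulfonamides become far more potent. Our broth has no B12, while macrophages appear to supply it. I could be underestimating potency by a factor of ten or much more.

Here is what I need to do.

1. I will confirm the metH truncation in our stock and include MetH-intact H37Rv, plus a complemented control if one is available.

2. I will prepare 4.7 g/L 7H9 with 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol.

3. Most importantly, I will test each strain unsupplemented, with B12, and with B12 plus 1 mM L-methionine. I will start at 1 µM cyanocobalamin, shielded from light, confirm the effect in this base, and titrate until the MIC stops moving.

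4. Every combination gets drug-free wells, since B12 alone can starve CDC1551 of methionine. If those wells fail to grow, I cannot use that MIC.

5. I will add about 10,000 washed cells per well to twofold dilutions spanning 0.03–64 µg/mL, then read with MTT after seven days at 37°C.

6. I will divide the unsupplemented MIC by the B12 MIC, expecting a large ratio only for CDC1551. Sensitization that survives methionine would argue against simple starvation.

7. I will count colonies of both strains from treated and untreated macrophages at 0 and 72 hours, keeping ordinary 10% fetal bovine serum as a B12 source.

The evidence spans few strains, and the trap is inferred in tuberculosis, so those counts matter. On Friday I will recommend keeping the drug, with any general claim depending on activity against H37Rv too.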